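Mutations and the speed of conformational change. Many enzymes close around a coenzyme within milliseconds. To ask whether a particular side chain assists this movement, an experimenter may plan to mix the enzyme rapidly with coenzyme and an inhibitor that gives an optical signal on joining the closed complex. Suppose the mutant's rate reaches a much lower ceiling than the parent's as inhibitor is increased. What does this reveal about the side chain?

Only one inhibitor reports the movement, so its own chemistry is included in every measured rate. Higher concentrations hasten its binding but leave any subsequent first-order step untouched. In horse liver alcohol dehydrogenase H51Q with NAD+, a step peculiar to pyrazole puts the ceiling about 30-fold below that with trifluoroethanol and imitates a severe closure defect. In other enzymes, a low ceiling with one trapping ligand should be regarded as unassigned.

Choose at least two chemically different traps, and vary both coenzyme and trap for mutant and parent under matched conditions. Extract the limiting rates, then fit the data globally with the slow step on either side of trap binding. Events before binding cannot depend on the trap's identity, so reject models that require them to. A defect that survives the change of trap calls for a ligand that need not deprotonate before closure is blamed.

A trap-specific defect will largely disappear with a different, fast trap. On seeing that, drop the closure assignment for the slow rate and report a model-dependent closure estimate from the fast trap's global fit.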